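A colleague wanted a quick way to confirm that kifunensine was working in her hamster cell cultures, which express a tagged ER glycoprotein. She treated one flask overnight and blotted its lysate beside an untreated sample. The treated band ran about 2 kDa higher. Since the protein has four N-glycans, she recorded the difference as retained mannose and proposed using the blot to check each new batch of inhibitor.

A band's position reflects both its glycans and its polypeptide, and long treatments may alter either. Overexpressed EDEM1 can remain shifted after prolonged kifunensine even with its N-glycans removed. One unproven explanation is delayed cleavage of its slowly processed signal sequence, which would add roughly 2–4 kDa, much as mannose would. Whether her protein behaves similarly is unknown. Before adopting this check, she should run both denatured lysates on one gel, with and without complete PNGase F digestion. Only the portion of the gap that digestion removes can be credited to N-glycans.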